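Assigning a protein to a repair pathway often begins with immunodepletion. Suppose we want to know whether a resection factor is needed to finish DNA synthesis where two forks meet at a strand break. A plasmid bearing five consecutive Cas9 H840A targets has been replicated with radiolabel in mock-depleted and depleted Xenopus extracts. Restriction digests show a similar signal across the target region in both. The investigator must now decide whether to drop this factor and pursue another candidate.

A depletion can reveal a requirement only if the mock reaction performs the repair. Here that is doubtful. Five tandem nickase targets collapse most forks but can suppress completion, possibly because Cas9 remains on the DNA. An essential factor and an irrelevant one would then look identical. Loss of the broken molecules gives no reassurance, since they can enter large products while the region remains unfinished.

The decision should wait for a substrate that permits repair. Construct an array of six tet operators alternating with five Nb.BsmI sites, with nicks every 23 bp on the same strand. Nick the plasmid in vitro and remove the enzyme by gel purification. Incubate the circles with Tet repressor for an hour, and supplement both extracts with it. The repressor holds off ligation while allowing forks through. For each extract, also run a repressor-free reaction as the no-collapse reference.

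Measure collapse separately in each extract, using uncut early samples. With linear monomer signal L and circular monomer signal C, the collapsed fraction is f = 2L/(L + C), though rapid repair biases it downward. Purify the two-hour products with phenol–chloroform, which retains the large species that columns lose. After digestion, normalize the array fragment first to a control fragment and then to the no-collapse reference. Include slightly shorter bands, since whole repeats are often deleted. Compare the value with the no-repair expectation of 1 − f/2, allowing for replication efficiency.

Only when the mock exceeds this expectation is the depletion interpretable. A fall toward baseline, reversed by adding back the protein, then supports a role in completion. It does not address accuracy.

Should the question require Cas9, use a single target, add the complex ten minutes before licensing ends, and run about six replicates with nuclease-dead controls. Confirm that the guide spares the loading control, and apply the same baseline correction.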